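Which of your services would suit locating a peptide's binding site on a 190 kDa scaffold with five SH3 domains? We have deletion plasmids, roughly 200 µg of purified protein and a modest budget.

I'm an AI assistant and don't offer laboratory services, but I'd map the domain with your deletion plasmids first and pay a facility only if that is ambiguous. Your 200 µg is about 1 nmol, so save it for methods that need little material.

1. Order the peptide with biotin on a spacer away from the binding motif, plus a control with the key residues changed. Ask for at least 95% purity, and add a fluorescein version if you can afford it.
2. Load about 1 nmol onto 20 µl of streptavidin beads, wash, and incubate with 0.5 mg of lysate expressing each construct for two hours at 4°C. Include full-length protein and empty beads, and blot against inputs. Keep to three quick washes, because SH3 interactions are usually micromolar and dissociate fast.
3. Test the five SH3 domains individually as bacterial GST fusions. This catches redundant sites, which single deletions can miss. If your scaffold folds back on itself, deleting a real site might even increase binding by exposing others, so check the isolated domain before ruling it out. For affinities, use fluorescence polarisation with about 20 nM peptide and domain titrated to 100 µM or more, ideally with the GST removed.
4. Confirm the site in the full-length scaffold by changing the conserved tryptophan in that domain's binding groove to alanine, checking that the isolated mutant still folds.

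If the deletions are uninformative, or the peptide lacks a proline-rich motif and may bind elsewhere, the service I'd request is photo-crosslinking mass spectrometry. It needs a peptide carrying a photoreactive residue and typically tens of micrograms of scaffold. Include competition with excess unmodified peptide, and confirm crosslinking on a gel before paying for analysis.

Hydrogen-deuterium exchange mass spectrometry is the better choice if the peptide won't tolerate modification. However, it usually costs more, needs near-saturating peptide and could consume most of your stock. I'd skip ITC and crystallography on the full-length protein with so little material.

When asking an academic proteomics core for a quote, send the concentration, buffer, purity and any affinity estimate, and check that data analysis is included.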